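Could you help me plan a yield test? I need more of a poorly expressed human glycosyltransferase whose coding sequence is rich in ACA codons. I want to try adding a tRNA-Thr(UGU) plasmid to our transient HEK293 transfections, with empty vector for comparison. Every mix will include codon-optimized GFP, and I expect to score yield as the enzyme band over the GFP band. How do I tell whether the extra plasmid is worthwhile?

That score could make you reject a useful plasmid. In transient HEK293 transfections, this tRNA also increases codon-optimized GFP, even with almost no ACA in the reporter, so dividing by GFP would understate your gain. Stain the membrane for total protein and divide each enzyme band by its lane's stain. Compare that value with the empty-vector value, averaging independent transfections because the stain cannot correct for DNA uptake. Record GFP the same way as an additional result. Keep the tRNA plasmid if enzyme per total protein improves reproducibly.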